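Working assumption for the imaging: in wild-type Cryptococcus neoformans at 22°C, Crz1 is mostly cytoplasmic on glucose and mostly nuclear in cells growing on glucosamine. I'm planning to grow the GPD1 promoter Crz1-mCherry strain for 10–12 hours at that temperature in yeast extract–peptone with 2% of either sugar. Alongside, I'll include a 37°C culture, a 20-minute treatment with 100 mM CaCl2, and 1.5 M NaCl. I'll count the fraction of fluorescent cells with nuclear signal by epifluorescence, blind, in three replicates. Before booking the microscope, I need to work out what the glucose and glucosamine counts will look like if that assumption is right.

My starting point is that the assumption describes native Crz1, whereas I would be watching a tagged copy driven by a strong constitutive promoter. Crz1 enters the nucleus when calcineurin dephosphorylates it, so I need to ask whether extra protein would distort that switch.

An excess could overwhelm rephosphorylation or export and raise nuclear signal on glucose, or outstrip calcineurin and leave more in the cytoplasm on glucosamine. To erase the contrast, though, it would have to push most cells into the wrong category. These enzymes and transporters work repeatedly, and I only need visible nuclear enrichment, so a modest shift is more likely. Nor is overexpression inventing a response here, since the assumption already gives wild-type cells that response. The glucose culture would expose constitutive nuclear accumulation, while calcium and 37°C would show that the fusion can move.

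I also wonder about handling, because Crz1 can relocate within minutes. Warming on the stage could raise the glucose count, and washing away glucosamine could lower the other. Imaging promptly in the growth medium near 22°C should keep both effects small. I would score a cell as positive when its nucleus is clearly brighter than its cytoplasm, ideally checking the position with a nuclear marker.

If the assumption holds, I expect a low count on glucose, with diffuse cytoplasmic fluorescence in most cells, and a high count on glucosamine, with a bright nucleus in most cells. As rough planning figures, I would use under 20% and 70–90% or more, respectively, although the assumption doesn't fix exact percentages. Calcium and 37°C should also give mostly nuclear signal, whereas 1.5 M NaCl should give little nuclear enrichment and may produce cytoplasmic puncta, which I would not count. I would book the microscope as planned.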